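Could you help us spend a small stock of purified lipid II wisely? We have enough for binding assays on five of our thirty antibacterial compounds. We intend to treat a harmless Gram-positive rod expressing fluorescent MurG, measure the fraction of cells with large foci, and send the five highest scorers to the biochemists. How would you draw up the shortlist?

That ranking could waste lipid II on ionophores. In *Bacillus subtilis*, valinomycin produces large foci while wall synthesis continues. MurG probably follows clustered fluid membrane domains. Depolarization is the favoured cause of that clustering, possibly through MreB, although altered lipid packing could act independently of both.

Instead, overlay GFP-MreB frames taken 30 seconds apart, scoring only unclustered, membrane-bound signal. Check that vancomycin stops movement in your strain and valinomycin does not. Measure depolarization with both DiSC3(5) and GFP-MinD, but keep depolarizers eligible, since nisin also binds lipid II. Shortlist compounds that halt MreB.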